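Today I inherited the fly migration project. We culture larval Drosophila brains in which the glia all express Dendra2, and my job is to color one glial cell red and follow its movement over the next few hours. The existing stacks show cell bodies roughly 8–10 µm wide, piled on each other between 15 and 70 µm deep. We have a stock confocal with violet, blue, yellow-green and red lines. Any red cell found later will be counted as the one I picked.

That last assumption only holds if I start with exactly one red cell. Violet light at 405 nm converts on its way into and out of focus, so a marked neighbor could later pass for migration. Dimming it won't remove the cone.

Primed conversion suits this better, since red light converts only molecules that blue light has just excited. I don't have to separate the beams, provided I use visible red and an objective near NA 1.30. I should get about 4 µm of axial width at 20 µm depth and 8 µm at 50 µm, so I'll skip the deepest glia.

I'll meter 3 µW of 473 nm and 1.5 mW of 635 nm at the sample. Both will run together over a 4 µm circle within the cell body, at 2 µs per pixel, for up to a minute. If 559 nm imaging shows little red, I'll extend the exposure and leave the blue alone.

I can't assume that widths from gels hold in fly brain. Spare brains will let me check side views, cell health and the shortest useful exposure.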